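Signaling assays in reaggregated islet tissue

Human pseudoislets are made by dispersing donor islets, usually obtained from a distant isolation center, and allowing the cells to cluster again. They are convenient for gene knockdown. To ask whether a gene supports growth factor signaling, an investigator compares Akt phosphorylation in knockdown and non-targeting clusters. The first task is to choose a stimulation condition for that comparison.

The clusters may inherit the insulin and IGF-1 resistance common in shipped human islets, including those of healthy donors. Overactive mTOR/S6K1 restrains IRS proteins, so receptor stimulation may never reach Akt. Two flat responses would then make an important gene seem dispensable.

Establish a response in non-targeting clusters first by combining IGF-1 with MSDC-0160, which turns mTOR activity down. In serum-containing medium, expose equal portions to vehicle, 100 ng/mL IGF-1, sensitizer (10, 20 or 50 µM), or both. Harvest cold after 90 minutes at 37°C, using phosphatase and protease inhibitors. Express Thr308 and Ser473 signals over total Akt, relative to the same donor's vehicle. Select the smallest dose at which cotreatment clearly outperforms vehicle and ligand alone, and confirm that phospho-S6/total S6 declines. Carry all four conditions into the knockdown experiment, because the sensitizer could mask a gene acting through mTOR.

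Evidence in intact islets is mixed, and its extension to pseudoislets is an inference. Check a short IGF-1 pulse after serum withdrawal as well, and prefer it if it works repeatedly.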